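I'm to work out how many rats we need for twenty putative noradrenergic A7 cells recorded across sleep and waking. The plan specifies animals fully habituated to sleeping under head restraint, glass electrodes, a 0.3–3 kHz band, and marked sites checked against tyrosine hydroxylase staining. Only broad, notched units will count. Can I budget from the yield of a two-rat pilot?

Poor sleep would be the usual concern, but habituation deals with that. My yield, though, depends on a pass-or-fail definition, and those systematically drop real cases with unconventional features. Plant genome searches lose true upstream regulators this way, by banning any that sometimes appear fused to the main coding sequence.

Here the casualties would be unnotched cells, possibly most of our targets. I'd order too many rats and still get a skewed sample.

Duration overlaps too much between cell types to serve instead. The more useful distinction is a trough that lags out of proportion to the first phase. For every pilot unit, I'll divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2), and shortlist those above about 1.7, checking that working cutoff against our own distribution. I'll budget from the number per rat that also lie among stained neurons.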